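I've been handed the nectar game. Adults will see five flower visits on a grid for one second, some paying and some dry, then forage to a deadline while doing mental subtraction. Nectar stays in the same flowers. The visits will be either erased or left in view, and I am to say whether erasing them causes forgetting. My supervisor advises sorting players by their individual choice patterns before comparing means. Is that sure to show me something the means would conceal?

Yes, it reveals the people who habitually repeat all the visits, dry ones too. That is about one adult in seven after erasure, and few otherwise. Without sorting, I would blend their many errors into a mean and see general forgetting, although their exact copies preserve every flower's position.

I'll schedule zero through five paying visits equally often, with matching instructions and timing, and log skipped nectar apart from repeated dry visits. I'll flag anyone who copies the whole set on at least 50% of trials with a dry visit, then compare the flagged fractions. I can't claim this is the best rule, as it hasn't been set against others.

Nor will it tell me why they copy. They could be treating the game as a recall exercise or coping with a memory limit, so they must stay in. If both groups have few, I'll average each error type without calling it forgetting, because botched copies can evade my flag. If either has many, I'll show them within the total and on their own.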